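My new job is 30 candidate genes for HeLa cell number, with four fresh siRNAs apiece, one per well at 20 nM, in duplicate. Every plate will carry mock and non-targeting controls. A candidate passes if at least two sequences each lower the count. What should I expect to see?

Lipid toxicity comes to mind first, but the controls receive the same lipid, so I can allow for it. Then there's the fourfold outlay on each target. That can be wasteful when readings are merely averaged, because a mixture probably dilutes each reagent's side effects anyway. For a ranking, duplicate pools can do as well and leave wells for new sequences, though findings are mixed and I'd check on a subset.

My pass rule, however, counts sequences. This is validation, and a pooled well can't distinguish one off-target siRNA from several acting through the gene.

I expect duplicates to agree better than sibling sequences do, and some candidates to fail. I'll keep the separate wells, score each siRNA against its plate's controls, and apply the rule as written.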